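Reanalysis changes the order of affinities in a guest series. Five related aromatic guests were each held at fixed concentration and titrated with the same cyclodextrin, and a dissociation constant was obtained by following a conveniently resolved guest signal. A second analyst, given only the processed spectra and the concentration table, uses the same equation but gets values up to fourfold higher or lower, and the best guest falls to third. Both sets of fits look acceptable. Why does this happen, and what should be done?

Most likely the analysts followed different signals. For clean 1:1 binding in fast exchange, every guest proton should give the same constant, but a conveniently resolved one may move so little that referencing errors dominate, or may also respond to pH or a second complex.

The next suspect is incomplete saturation. The dissociation constant and limiting shift then compensate for each other, so very different values give convincing curves. Differences in dilution corrections, weighting or fixed parameters can add to this.

To find out, have the analysts exchange peak lists and refit. If the answer follows the list, the cause is signal choice, peak picking or referencing. If it follows the analyst, it is the fitting procedure.

Then fit each proton separately as a diagnostic. If they agree, or the outliers have small or nearly linear shifts, fit all reliably tracked protons of each guest globally, with one constant and separate limiting shifts, using the exact binding equation. Rank by that constant, which favours the larger, more reliable shifts. Set the inclusion rule beforehand, such as a change of at least 0.02 ppm. Disagreement between large, saturating shifts calls for checking the reference, since cyclodextrins can bind DSS and TSP, and then testing a 2:1 model. If it persists, report an apparent constant for each proton. Extend any titration that falls well short of 80% saturation.

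Report the signals used, the per-proton spread and uncertainties from independent repeats, and treat guests within error as tied. Leave out each proton in turn, and if the order changes, say which signal it depends on. If the winner matters, compare the leading guests by competition titration or calorimetry.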